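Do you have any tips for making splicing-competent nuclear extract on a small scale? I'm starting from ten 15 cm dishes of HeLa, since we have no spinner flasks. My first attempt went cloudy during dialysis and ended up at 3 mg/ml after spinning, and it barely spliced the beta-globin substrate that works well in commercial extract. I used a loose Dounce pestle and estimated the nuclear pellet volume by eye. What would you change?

My best bet is that the extract was too dilute, with the salt off target because of the estimated pellet volume. Some clouding during dialysis is normal, but you want roughly 8 to 15 mg/ml afterwards.

Harvest at about 80% confluence and work quickly on ice. Ten dishes should give roughly 0.5 to 1 ml of packed cells. Swell them for 10 minutes in hypotonic buffer, then use the tight pestle, since the loose one may have left many intact. Check with trypan blue after ten strokes and continue until about 90% are lysed.

Pellet the nuclei firmly, remove all the supernatant, and measure the volume by weighing in a tared tube. Resuspend in half a pellet volume of low-salt buffer containing 20 mM KCl, then add half a volume of 1.2 M KCl buffer dropwise while mixing, giving about 0.3 M overall. Local salt spikes lyse nuclei, so stringiness means you went too fast or too high. Rotate for 30 minutes and spin at full speed for 30 minutes in a cold microfuge.

Dialyse in a mini device for two one-hour changes against buffer D with 100 mM KCl, 20% glycerol and fresh DTT. Spin and snap-freeze aliquots.

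Test at 40 to 60% of reaction volume, titrating magnesium from 1.5 to 4 mM. If activity stays poor, mix it equally with commercial extract. Inhibition beyond a buffer-diluted control suggests salt or RNase.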